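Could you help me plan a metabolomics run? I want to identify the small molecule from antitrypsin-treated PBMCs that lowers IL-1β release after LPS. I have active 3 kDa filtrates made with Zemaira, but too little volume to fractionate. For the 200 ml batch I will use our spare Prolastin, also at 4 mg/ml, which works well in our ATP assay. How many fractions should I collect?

Settle the starting material first, because Prolastin will probably leave you no activity to fractionate. Filtrate activity follows antitrypsin's free Cys232 thiol. Zemaira's reducing purification step frees this residue, whereas Prolastin's remains largely capped. Your ATP assay favors the opposite, oxidized form.

Buffer-exchange both products, run a fluorimetric thiol assay, subtract the blank, and divide by protein concentration (77 µM at 4 mg/ml). Scale up with a thiol-rich lot once a small batch confirms suppression, since the link remains correlative. Process Prolastin filtrate alongside it to help exclude irrelevant peaks.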